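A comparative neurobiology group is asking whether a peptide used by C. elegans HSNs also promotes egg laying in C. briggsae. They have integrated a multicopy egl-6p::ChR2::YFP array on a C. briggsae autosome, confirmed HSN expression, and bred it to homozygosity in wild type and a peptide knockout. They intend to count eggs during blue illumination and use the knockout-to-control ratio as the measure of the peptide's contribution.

Compare HSN morphology at one and two doses of the array in both backgrounds, and assay heterozygotes unless homozygotes prove unharmed. The similar C. elegans insertion wzIs30 disrupts HSN development in some homozygotes. That evidence is qualitative, and this new array may be harmless, but the ratio depends on finding out.

Suppose a worm with intact HSNs lays an average of H eggs, while one with damaged HSNs lays a fraction r of that. If a proportion p is damaged, the population mean is H[1 − p(1 − r)].

The measured ratio is therefore the desired ratio, H(knockout)/H(control), multiplied by the knockout's bracket divided by the control's bracket. Sharing an array does not make those brackets equal. If losing the peptide leaves neurons more vulnerable, the ratio falls even when signaling is unchanged. Larger samples preserve the error, and discarding bloated worms can add another, since the knockout may itself retain eggs.

The dependable way to remove the brackets is to bring p near zero:

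1. Genotype four parental stocks, comprising knockout and wild type, each with the homozygous array and without it. Match all other markers.
2. Within each background, mate array-bearing males to array-free hermaphrodites.
3. Choose fluorescent late L4 daughters. Their array came from the father, so they are heterozygous and cannot be self progeny.
4. Score HSN cell bodies, processes, vulval synapses and baseline egg retention in these animals and in age-matched homozygotes.
5. Feed retinal for 24 hours, then count eggs over 60 seconds of light in roughly 20 worms per group. Include no-retinal groups, and confirm that one dose drives laying in controls.
6. Remake the crosses for every replicate, because selfing restores homozygotes.

If both doses leave both backgrounds normal, the homozygous stocks will do. If knockout HSNs are abnormal even in heterozygotes, the ratio cannot be assigned to signaling alone.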